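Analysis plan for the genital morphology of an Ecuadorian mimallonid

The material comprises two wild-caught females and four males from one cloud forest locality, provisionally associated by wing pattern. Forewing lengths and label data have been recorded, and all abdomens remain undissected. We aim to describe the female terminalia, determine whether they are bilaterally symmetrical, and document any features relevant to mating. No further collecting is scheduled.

The primary record will be focus-stacked dorsal and ventral images of each macerated female, submerged and still retracted, taken before brushing, squeezing or flushing. Pouches beside the papillae anales can contain apparently male-derived setae, most of which may escape on extension. Finished preparations alone could therefore understate transfer.

1. We will first photograph any deciduous setae on the males, using separate tools and dishes for each sex.
2. We will take the retracted images and record pouch fullness on the animal's left and right.
3. We will extend the segments slowly, saving expelled material by side.
4. We will repeat both views, and only afterward clean and stain.
5. We will compare the length, thickness and shape of recovered setae with those of both sexes, and search the pouches for sockets indicating growth in place.

Symmetry will be judged from pouch walls, since unequal filling can mimic unequal anatomy. These precautions are untested, so we will compare the image pairs and publish both if they differ. Matching setae will be reported as suggesting transfer, without establishing conspecificity or function.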